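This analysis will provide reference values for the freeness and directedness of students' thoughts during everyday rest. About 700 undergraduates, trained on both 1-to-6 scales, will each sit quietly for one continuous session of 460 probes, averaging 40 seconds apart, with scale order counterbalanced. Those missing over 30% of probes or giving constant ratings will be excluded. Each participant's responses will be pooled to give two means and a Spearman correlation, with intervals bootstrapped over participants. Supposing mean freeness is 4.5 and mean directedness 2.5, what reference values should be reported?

Let's first multiply out the session. With 460 probes at 40 seconds each, we have 18,400 seconds, or just over five hours of continuous sitting. Pooling thought probes works in sessions of tens of minutes because we can treat the person as staying in roughly one state. Can we assume that here?

Almost certainly we cannot. Over five hours we expect boredom, sleepiness, discomfort and increasingly automatic answers. If the first half hour resembles everyday rest, it supplies only about 45 probes, a tenth of the data. As a rough illustration, a one-point shift over the remainder moves the pooled mean by 0.9, while the standard error with 700 people is probably only a few hundredths. Drift also enters each Spearman correlation: if freeness rises as directedness falls, we get a negative association from elapsed time alone, while a shared decline pushes it positive.

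Our safeguards don't fix this. Counterbalancing handles scale order, and bootstrapping gives us a tight interval around the biased value. The exclusions miss people who only become automatic later, and they select for endurance.

So we should not report 4.5 and 2.5 as reference values for everyday rest. They describe a five-hour probing session, and we can't recover the resting values or the correlation from those means. We should shorten the session to about 30 minutes, or spread the probes over separate short sessions. If the data already exist, we can use roughly the first 45 probes, apply exclusions to that window, check for drift within it and report the rest as a time course.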